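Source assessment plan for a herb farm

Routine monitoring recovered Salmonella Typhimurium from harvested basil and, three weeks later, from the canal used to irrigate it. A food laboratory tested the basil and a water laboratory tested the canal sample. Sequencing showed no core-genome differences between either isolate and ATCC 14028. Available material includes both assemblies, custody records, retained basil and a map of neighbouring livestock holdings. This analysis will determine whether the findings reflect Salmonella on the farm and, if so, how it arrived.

Both findings will stand provisionally. Although ATCC 14028 is a widely used control, its descendants occur in crops, rivers, livestock and patients, possibly through repeated escapes that die out before diverging much. Even a distance of zero therefore cannot distinguish a field isolate from a laboratory stock.

1. List the candidate origins for each isolate. These are contamination or mix-up during testing, introduction by someone infected through laboratory exposure, and a food, animal or environmental source.

2. Obtain control strain records from every laboratory involved, including the sequencing provider. Do not assume which strain is used, since British and Irish laboratories, for example, commonly choose serovar Nottingham. Absence of ATCC 14028 makes contamination unlikely, whereas simultaneous manual handling makes it more credible.

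3. Remove contaminant and sequencing control DNA, then compare the full assemblies with the reference and their nearest relatives. Treat engineered markers or transposons as indicating laboratory origin, and newly acquired natural plasmids or prophages as favouring time outside. Expect such natural additions in only about one field genome in ten, and occasionally in laboratory ones. Finding neither feature leaves the question open.

4. Tabulate where, when and from what the other cluster members were recovered, and verify key entries with their submitters. Give weight to independent laboratories that do not use the strain.

5. Ask the grower about manure, runoff and animal access. Ask workers about laboratory jobs, practical classes, household contacts and biological waste haulage. A lack of such links does not imply a testing error.

6. Reculture the retained basil and, more importantly, send new basil and water samples to an independent laboratory. Sequencing the existing isolates again cannot rule out earlier contamination.

Until this evidence supports a conclusion, report an unresolved source and a lineage known from both laboratory stocks and real infections. Naming the canal as the basil's source will require support from irrigation records and sampling, because unrelated sites can yield identical core genomes.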